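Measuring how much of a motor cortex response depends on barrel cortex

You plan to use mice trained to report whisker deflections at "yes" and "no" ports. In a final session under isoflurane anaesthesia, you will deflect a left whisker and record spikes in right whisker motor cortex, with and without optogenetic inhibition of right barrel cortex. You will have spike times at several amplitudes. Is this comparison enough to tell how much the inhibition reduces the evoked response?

These data arise when a deflection sends activity through the brainstem and thalamus to barrel cortex and connected areas. The probe registers spikes, and you count them relative to stimulus onset.

One-sided silencing needs extra care when the outcome is a mouse's yes/no answer. Contralateral silencing favours "no", ipsilateral silencing favours "yes", and bilateral silencing largely cancels the bias. Labs differ in what they find, so anyone scoring choices should check the ipsilateral side against laser-off trials. Your mice, although trained, will be anaesthetised. They give no answer that could be biased, so the ordinary comparison applies.

1. Record in the illuminated barrel cortex to confirm suppression. Include your largest deflection, since strong stimuli can leave residual activity.

2. Randomly interleave lit and unlit trials at every amplitude, so that drift in anaesthetic depth affects both alike.

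3. Include trials without a deflection to measure how the light changes spontaneous firing.

4. Inspect the traces for artefacts at light onset and offset, and sort spikes from both conditions together.

5. Count motor cortex spikes in the same predefined window on every trial. For each light condition, subtract the mean count on its no-deflection trials to obtain the evoked response.

6. Where there is a clear unlit response, calculate the fractional reduction as 1 − (evoked response with light ÷ evoked response without light).

7. Summarise each mouse at each amplitude, then give confidence intervals across mice.

Describe the result as the effect of barrel cortex inhibition on motor cortex responses under anaesthesia. If suppression is incomplete, a surviving response does not prove that another pathway carries it. You need neither a second silencing site nor reversed ports for this question, so proceed with light on versus light off.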